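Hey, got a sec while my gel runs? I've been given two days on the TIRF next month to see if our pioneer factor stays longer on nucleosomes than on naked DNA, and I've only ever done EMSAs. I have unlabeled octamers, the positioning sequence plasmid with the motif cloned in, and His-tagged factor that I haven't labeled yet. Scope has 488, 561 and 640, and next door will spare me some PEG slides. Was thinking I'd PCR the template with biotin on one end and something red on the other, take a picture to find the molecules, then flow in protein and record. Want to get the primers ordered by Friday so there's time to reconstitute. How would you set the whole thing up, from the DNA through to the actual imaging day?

Your plan works. Order one 5' biotin primer and one 5' Cy5 primer, HPLC purified, leaving about 50 bp of linker on the biotin side and keeping the dye well away from the motif. Include a unique restriction site, such as NdeI, about six bases from the Cy5 end and clear of the nucleosome, since some mapping dyes can stick to the protein's label and mimic binding. Check the linkers for stray motifs. Keep half the PCR product naked and reconstitute the rest by salt dialysis. With unlabeled octamers, free DNA looks just like a nucleosome, so aim for under 5% on a native gel, gradient purifying if needed.

Start labeling the factor now. Use Cy3B maleimide if there's an exposed cysteine outside the binding domain, or otherwise add a Halo or ybbR tag. Remove free dye and recheck binding by EMSA.

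On the day, coat lanes with 0.2 mg/mL streptavidin, rinse, and add 20 to 50 pM template. Dilute nucleosomes at the last moment into buffer with BSA, since they fall apart when dilute. Map at 640, add 1 to 5 nM factor in EMSA buffer with Trolox and oxygen scavenger, and record at 561 for ten minutes, starting with 200 ms frames.

Spend day one finding conditions and registering channels with beads. Your dyes may be fine, so check on naked DNA: map, cut off the dye, wash, then add factor. Skip digestion thereafter if uncut DNA behaves the same. On day two, compare both substrates, ideally alongside motif mutants, at two laser powers, because bleaching can make different dwell times look identical.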